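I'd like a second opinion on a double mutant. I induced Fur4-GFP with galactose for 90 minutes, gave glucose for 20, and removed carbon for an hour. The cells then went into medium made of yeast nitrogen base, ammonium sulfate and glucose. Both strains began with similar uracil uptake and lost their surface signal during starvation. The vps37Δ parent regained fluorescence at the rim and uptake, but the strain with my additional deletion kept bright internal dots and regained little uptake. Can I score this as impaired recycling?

Recovery curves like these arise because starvation draws Fur4 into the cell, the ESCRT defect keeps it from being sorted into the vacuole, and glucose allows it to return. Since you repressed the promoter beforehand, the returning signal mainly represents existing permease.

Such an assay can fail when cycloheximide is added to stop synthesis, because the drug itself keeps Fur4 inside vps37Δ cells. Your cells received only nutrients, and the parent recovered under the same conditions. You can therefore read the difference in the ordinary way, as impaired return to the surface.

To quantify it, sample both strains about 3, 10, 30 and 60 minutes after refeeding. Calculate 100 × uptake / pre-starvation uptake for each culture, and plot independent cultures with their spread. Take images alongside, since they distinguish permease that stays inside from permease that returns but is inactive.

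Finish with the usual checks for a new deletion. Confirm that the cells survive starvation and that restoring the gene restores recovery. You can then report that the gene is needed for efficient Fur4 recycling in this background.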